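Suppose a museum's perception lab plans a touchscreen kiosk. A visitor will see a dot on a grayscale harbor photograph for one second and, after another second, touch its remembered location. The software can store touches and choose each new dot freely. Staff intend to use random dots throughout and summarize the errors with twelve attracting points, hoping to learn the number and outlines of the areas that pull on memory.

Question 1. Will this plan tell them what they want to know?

The telling detail is that twelve is chosen before anyone touches the screen. The fit cannot discover more regions or trace their outlines. In natural scenes, dots relayed between people form graded clusters that even 20 prototypes capture poorly.

Question 2. What should the kiosk do?

It should run serial reproduction. Seed about 500 chains uniformly at random, shift the photograph randomly before each touch, and show that touch's position to a visitor new to the chain. After about 20 handovers, verify that the distribution is steady. Smooth the endpoints with a Gaussian of width 0.04 of image size, and describe each region's location, strength and elongation. Accompany any count with the smoothing and viewing time, since both affect it.

Question 3. Why do prototypes do worse, and must staff know?

Probably the fits collapse graded regions into points and overfit noisy individual responses, while chains build up shared biases. The choice does not depend on that explanation being right, because the chains show more detail either way. Staff should program chains and present the whole density.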